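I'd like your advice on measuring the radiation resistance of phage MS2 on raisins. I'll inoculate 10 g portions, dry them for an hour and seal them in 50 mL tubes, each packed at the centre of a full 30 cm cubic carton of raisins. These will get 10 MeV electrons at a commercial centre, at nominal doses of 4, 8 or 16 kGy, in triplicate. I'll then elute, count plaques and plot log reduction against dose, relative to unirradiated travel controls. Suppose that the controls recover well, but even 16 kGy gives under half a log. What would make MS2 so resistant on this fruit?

It would look as though dry, sugary fruit protects MS2, which is plausible because its genome is small and low water content limits radical damage.

That assumes the phage received the dose. Electrons at 10 MeV penetrate about 5 cm of water, or roughly 7 to 8 cm of packed raisins. Your tubes sit about 15 cm from every face, beyond the beam's reach even with two-sided treatment, and would receive little more than weak secondary X-rays.

Repeat with samples in flat pouches, about 1 to 2 cm thick, with dosimeters alongside, and plot against measured dose. Survival in this carton would reflect shielding and tell you essentially nothing about MS2's resistance.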